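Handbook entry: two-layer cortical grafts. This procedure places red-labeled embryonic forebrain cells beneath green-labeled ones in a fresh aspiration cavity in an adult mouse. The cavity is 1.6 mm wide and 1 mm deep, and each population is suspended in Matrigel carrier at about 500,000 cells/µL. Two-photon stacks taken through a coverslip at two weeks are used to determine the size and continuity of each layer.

The layers in these stacks grow from suspensions gelled in place, so their shape partly reflects the carrier. Stiffening it to support the upper layer can backfire, because 1:2 and 1:3 mixes tend to give irregular grafts with gaps against the host.

1. Suspend each population in cold Matrigel and medium at 1:4. This sets here at about 2 mg/mL, despite the usual 3-4 mg/mL guidance.
2. Record the protein concentration, because lots differ.
3. Rinse until bleeding ends, usually 5-20 minutes, so blood does not displace cells.
4. Add π × radius² × layer depth, about 1 µL per half. Allow roughly 0.5 µL extra overall for absorption.
5. Wait 20-30 minutes before adding the second layer, to limit mixing. Let that set for 10-30 minutes before sealing.
6. Pilot 1:3, 1:4 and 1:5, because evidence is limited and laboratories report differing outcomes. Compare area, variability, gaps and evenness at two weeks. If set grafts leave gaps, dilute first.
7. Check vessels against the opposite hemisphere, since 1:5 may improve vascularization while reducing size.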